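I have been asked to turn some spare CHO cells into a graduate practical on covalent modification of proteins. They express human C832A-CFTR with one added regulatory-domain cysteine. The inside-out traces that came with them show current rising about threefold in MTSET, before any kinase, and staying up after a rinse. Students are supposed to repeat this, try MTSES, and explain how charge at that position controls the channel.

I could be teaching them an artifact. Plain C832A gains two- to threefold from cytoplasmic MTSET, kinase or no kinase, so this persistent rise cannot implicate the added cysteine. I need parent patches treated identically, and a mutant whose leak-subtracted after/before ratio is significantly larger. A convincing one might reach ten- to twentyfold before PKA. I'll drop the MTSES exercise, because 50 µM largely shuts down the background for good. Since other labs' experience varies, I'll try both reagents on the parent before writing the handout.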